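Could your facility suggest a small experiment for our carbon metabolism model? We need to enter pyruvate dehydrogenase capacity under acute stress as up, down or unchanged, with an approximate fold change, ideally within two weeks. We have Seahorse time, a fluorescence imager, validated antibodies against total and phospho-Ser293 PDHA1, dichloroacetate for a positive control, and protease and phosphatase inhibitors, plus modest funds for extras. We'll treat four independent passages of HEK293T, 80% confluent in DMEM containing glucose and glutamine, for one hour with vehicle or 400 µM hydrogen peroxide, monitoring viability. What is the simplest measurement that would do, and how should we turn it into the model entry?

With both antibodies in hand, the phospho-Ser293 to total PDHA1 ratio is the cheapest readout. It tracks activity, however, only while phosphorylation is the main thing changing, and peroxide can also oxidize the complex's lipoyl groups and other thiols.

Suppose phosphorylation falls, suggesting activation. Peroxide can inhibit the PDH kinases, so the same blot could come from a complex that is dephosphorylated yet catalytically damaged, although reports conflict on whether this happens in treated cells. The model entry would then have the wrong sign. An unchanged ratio could likewise conceal substantial inhibition, and a rise would give no reliable fold change. Dichloroacetate would confirm that the blot responds to kinase inhibition without showing that the oxidized enzyme works. Phosphatase inhibitors and viability monitoring address phosphate loss during handling and cell death, but leave this gap open.

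Seahorse has a different ambiguity. Lower respiration could reflect damage to aconitase or NAD depletion after PARP activation, while unchanged respiration could reflect glutamine oxidation covering for lost PDH activity. Neither outcome isolates the enzyme.

The simplest adequate measurement is therefore the catalytic rate itself. An immunocapture PDH activity kit follows NADH production with substrates supplied in excess and washes away competing enzymes such as lactate dehydrogenase. It should fit modest funds and two weeks. Run vehicle and peroxide samples from the four passages at equal protein within the linear range, with dichloroacetate-treated cells as the positive control.

The remaining risk is that the enzyme's state changes during preparation, which calls for two precautions. Preserve phosphorylation by extracting cold with phosphatase inhibitors and dichloroacetate, omitting any activating phosphatase step. Also assay promptly, without adding reducing agents to the extraction buffer, since they could reverse oxidative inhibition. Thiols in the reaction mixture may still reverse some, so a measured loss could be an underestimate.

Divide the background-subtracted peroxide rate by the vehicle rate for each passage, and multiply the model's baseline capacity by the geometric mean of the four ratios. Enter up or down if its 95% interval, calculated on the log scale, excludes one. Otherwise enter unchanged, marked as provisional if the interval is wide.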